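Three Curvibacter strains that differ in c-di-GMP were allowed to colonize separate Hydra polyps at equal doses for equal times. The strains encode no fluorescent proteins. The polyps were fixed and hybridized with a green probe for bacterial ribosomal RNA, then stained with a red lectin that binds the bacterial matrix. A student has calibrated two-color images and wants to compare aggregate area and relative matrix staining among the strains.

Ranking strains by total red light would confuse larger aggregates with more strongly stained ones. The remedy follows from how the images arise.

An aggregate covering N pixels, each of area p, has area A = Np. Its green intensity is background plus a term that scales roughly with bacterial material, provided ribosome content is similar. Its red intensity is background plus a term that scales with bound lectin. Relative staining is therefore R = (red − red background)/(green − green background).

Could labeling have changed A? It could if living cells had expressed a c-di-GMP sensor. Expression would then rise with the messenger, and the strongest inducer might aggregate abnormally, compromising both size and signal. That design needs separate hosts colonized with constitutively labeled bacteria as a reference.

Here, both colors were added after fixation, so neither could influence how the living cells gathered. The same polyps can supply both quantities. Outline in green, calculate A and R, retain empty polyps as zero counts, and compare strains with the polyp as the replicate.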